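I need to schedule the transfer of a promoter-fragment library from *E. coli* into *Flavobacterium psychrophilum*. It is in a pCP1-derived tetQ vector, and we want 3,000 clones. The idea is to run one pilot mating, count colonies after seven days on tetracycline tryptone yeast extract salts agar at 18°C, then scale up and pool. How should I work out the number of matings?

Everything here is scaled from one unverified tally of survivors. If a selection produces colonies without any input, scaling up multiplies those too, and the target is met only on paper.

In my case, plasmid-free recipients would be counted as library members. I'd book too few matings, and might pool a library that was mostly empty. These plates can grow hundreds of such colonies by days 6–7 even when the donor carries no plasmid. Why is unknown, but the pilot count would be no evidence of transfer.

I'll move the library into the aac(6′)-aph(2″) version and select on 10 µg/mL gentamicin, where genuine clones take 3–4 days and a plasmid-free mating stays clear. The pilot will include that control. I'll restreak random colonies, check them by extraction, and multiply the count by the fraction confirmed. Dividing 3,000 by that verified yield per mating gives the minimum to book.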